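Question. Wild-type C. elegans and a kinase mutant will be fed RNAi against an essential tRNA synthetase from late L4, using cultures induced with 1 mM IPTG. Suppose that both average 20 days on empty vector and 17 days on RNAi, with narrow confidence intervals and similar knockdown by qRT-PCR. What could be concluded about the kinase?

Model answer. Equal survival after an essential function is reduced can mislead, probably because a protective pathway cannot rescue a severe deficit, so animals die equally early with or without it. Strongly induced arginyl-tRNA synthetase RNAi, which costs wild type about 40% of its lifespan, conceals the sensitivity of gcn-2 mutants in this way.

Such masking needs an overwhelming stress, however. Here wild type loses 1 − 17/20, or 15%, so this clone imposes a clear but modest burden even at 1 mM. A more vulnerable strain had ample room to die sooner.

The ordinary reading therefore stands: losing the kinase causes no appreciable extra sensitivity to this knockdown, as measured by lifespan.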